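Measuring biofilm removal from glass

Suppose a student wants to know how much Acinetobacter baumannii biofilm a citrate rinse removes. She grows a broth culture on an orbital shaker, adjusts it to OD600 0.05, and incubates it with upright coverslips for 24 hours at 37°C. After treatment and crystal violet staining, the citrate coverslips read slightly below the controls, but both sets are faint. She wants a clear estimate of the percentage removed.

The most useful change comes a day before the coverslips are inoculated. Adjusting optical density standardizes how much culture goes in, but the cells still reflect how they were grown. A static starter yields much more biofilm than a shaken one, leaving more room to measure removal. Quorum-sensing signals that accumulate in still cultures may prepare cells to attach, although this explanation is unproven.

The student should inoculate a fresh colony into low-salt LB and leave it unshaken at 37°C for about 24 hours. She then mixes it and immediately dilutes to OD600 0.05 in fresh medium, with no shaken subculture in between. Coverslips stand vertically in 3 mL per well of a 12-well plate for 24 hours at 37°C. After treatment, they are dried, stained with 0.04% crystal violet for 20 minutes, washed, and extracted with 33% acetic acid. Using blank-corrected readings at 600 nm, percentage removal is 100 × (1 − treated/control).

Because yield varies among strains, she should first measure the gain with at least three independent starters of each kind, matched for age.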